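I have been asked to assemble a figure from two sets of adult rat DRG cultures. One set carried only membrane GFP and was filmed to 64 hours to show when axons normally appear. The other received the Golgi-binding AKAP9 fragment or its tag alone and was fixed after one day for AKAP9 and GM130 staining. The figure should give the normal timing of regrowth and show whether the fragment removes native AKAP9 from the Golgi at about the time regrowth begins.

A dying neuron grows no axon, so a long film reports initiation fairly only when the treatment spares survival. The AKAP9 fragment fails that requirement over several days, which is why marked CRISPR knockout is used for such movies. My filmed cells, however, carried only GFP, and those with the fragment were fixed after a day, when it is still suitable. Nothing needs replacing. I will plot onset times from the movies and compare native AKAP9 intensity within the GM130 region between the fragment and tag groups, summarising by animal.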